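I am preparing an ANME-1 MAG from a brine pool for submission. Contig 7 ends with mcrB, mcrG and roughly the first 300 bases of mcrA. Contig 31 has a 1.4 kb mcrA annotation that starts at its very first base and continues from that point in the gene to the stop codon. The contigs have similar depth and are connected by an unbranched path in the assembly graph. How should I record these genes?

Treat this as one mcrA divided between two contigs.

A 1.4 kb mcrA in ANME-1 needs a different interpretation when it lies inside a contig with its own neighbors, especially XerC/XerD-type integrases. It may then be a separate truncated copy, with the operon copy overlooked as a remnant after mcrG. Your sequence, however, begins at the contig boundary and picks up where the other piece stops. The boundary explains its length, and together the pieces make one normal gene of about 1.7 kb.

Proceed as you would for any simple join. Merge the contigs along the graph path, counting any assembler overlap only once. Map your reads back to the merged sequence and confirm that they cross the junction. Then rerun gene calling and check that mcrA has a continuous reading frame.

Submit the region as one mcrBGA operon and mention the manual join in your methods. If you prefer to leave the assembly untouched, mark both features as partial and note that they belong to the same gene.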